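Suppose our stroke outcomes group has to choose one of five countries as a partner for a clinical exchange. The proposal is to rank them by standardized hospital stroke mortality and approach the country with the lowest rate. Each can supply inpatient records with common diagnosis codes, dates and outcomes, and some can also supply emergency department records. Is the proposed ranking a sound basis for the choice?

**Handbook: checking a ranking before using it**

1. Ask each provider where deaths before admission are recorded. Omitting them lowers measured mortality despite identical codes. For heart attack, this favors the U.S. over Germany. Here it is a risk of unknown size.
2. Calculate D/N, same-hospital deaths within 30 days over inpatient cases, as the baseline.
3. Where early deaths are omitted and obtainable, calculate (D + E)/(N + E). E counts unadmitted emergency deaths with stroke listed first, each of which is also a missing case.
4. As a sensitivity analysis, remove same-day stays and their deaths in all five countries. This needs only inpatient data, but understates mortality and could hide differences in early care. Don't assume it will agree with step 3 for stroke.
5. If the choice hangs on this, compare the shares of deaths on the arrival date and count unadmitted deaths in sampled emergency records, to gauge what is missing.
6. Report all versions, standardized alike. If almost no deaths are missing, keep the usual ranking. Otherwise, correct it before choosing a partner.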